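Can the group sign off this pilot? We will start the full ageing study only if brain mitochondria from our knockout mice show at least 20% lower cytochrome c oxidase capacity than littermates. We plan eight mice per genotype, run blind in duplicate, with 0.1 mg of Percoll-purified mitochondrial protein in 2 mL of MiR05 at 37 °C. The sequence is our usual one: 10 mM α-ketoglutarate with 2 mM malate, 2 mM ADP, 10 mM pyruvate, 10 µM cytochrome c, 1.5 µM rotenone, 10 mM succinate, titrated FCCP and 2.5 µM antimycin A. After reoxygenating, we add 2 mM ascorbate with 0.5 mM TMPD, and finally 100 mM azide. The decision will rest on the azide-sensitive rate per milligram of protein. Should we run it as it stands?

My first concern is whether the final inhibition gives you a true blank, since ascorbate and TMPD consume oxygen on their own. You have 10 mM each of pyruvate and α-ketoglutarate in the chamber, and keto acids can trap cyanide and relieve its inhibition. But you are using azide, which is not removed that way, and 100 mM is hundreds of times its typical inhibitory concentration or more. That concern goes.

Could oxygen run out? Assuming an oxidase rate of 0.5 to 1 µmol O₂ per minute per milligram, your 0.05 mg/mL consumes 25 to 50 µM per minute. Starting near 190 µM after reoxygenation, you have roughly three to six minutes before reaching 50 µM, which is enough for a plateau. Autoxidation does fall with oxygen, so the later blank will slightly underestimate it. But it is typically only a few µM per minute, and a fraction of that, shared by both genotypes, would barely shift a 20% deficit.

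Could something else limit the rate? Antimycin isolates the oxidase from upstream differences, added cytochrome c covers losses through damaged outer membranes, and FCCP removes the restraint of the proton gradient. Contaminating protein could dilute the activity, but the knockout preparations would need a fifth less mitochondrial protein per milligram to mimic your threshold, and nothing here suggests that after identical Percoll purification.

That leaves precision. If variation between mice, including preparation, is 10 to 15%, eight per genotype gives a standard error on the difference of about 5 to 7.5 percentage points. A true deficit near 20% could land on either side of your cutoff, but you should readily distinguish no effect from a 30% loss, which is reasonable for a pilot.

Yes, run it as it stands. I am confident that the azide-sensitive rate is a sound basis for your decision.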